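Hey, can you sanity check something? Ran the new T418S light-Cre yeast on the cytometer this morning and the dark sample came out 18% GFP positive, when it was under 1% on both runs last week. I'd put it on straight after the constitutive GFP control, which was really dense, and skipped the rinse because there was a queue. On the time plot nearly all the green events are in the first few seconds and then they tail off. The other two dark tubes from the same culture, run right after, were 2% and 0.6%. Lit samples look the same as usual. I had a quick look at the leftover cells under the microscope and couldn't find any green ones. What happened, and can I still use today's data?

That's almost certainly carryover from the GFP control, and yes, you can use today's data. Cells left in the probe and tubing come through at the start of the next sample, which explains the early burst of green and the fall from 18% to 2% to 0.6%. Real dark recombination would give positives evenly throughout the run, similar numbers in all three tubes, and green cells under the microscope.

Plot GFP against time for the first tube and gate out the beginning, up to where the positive fraction levels off. Apply the same time cut to every sample, including the lit ones, and check that you still have enough events, ideally 10,000 or more. The 2% tube probably caught the tail of the carryover, so expect that to drop too. If the first tube never levels off, exclude it and note why. The 0.6% is your best current estimate of dark background and agrees with last week.

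If you want a clean replacement and the leftover culture has stayed dark, rerun it after a rinse. Use cells that haven't been on the microscope, since the blue excitation can activate the Cre.

Next time, run dark samples first and the constitutive control last, diluted to match the others. When there's a queue, even 30 seconds of water after a bright sample prevents most of this.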